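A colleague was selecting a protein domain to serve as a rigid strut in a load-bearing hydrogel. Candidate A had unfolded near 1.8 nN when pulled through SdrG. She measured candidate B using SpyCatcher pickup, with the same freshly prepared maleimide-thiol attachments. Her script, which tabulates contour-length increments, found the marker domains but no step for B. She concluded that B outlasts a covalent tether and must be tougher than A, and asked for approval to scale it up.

The ranking does not follow, because B may never have felt 1.8 nN. Covalent pickup can lower the force available from maleimide anchors. In the A experiment, the handle released and the anchors were reused, probably becoming stronger as tension drove hydrolysis of their succinimide rings. Every B tether was pulled to destruction with unconditioned anchors.

Before approving production, I would extract the final rupture force from each single tether with a complete marker pattern. I would then compare the median and upper percentiles with A's unfolding forces at similar loading rates, obtained by multiplying retraction velocity by the pre-rupture slope of force versus piezo position. If B's tethers broke below A's unfolding range, either candidate could be stronger. B merely has a lower bound at the forces reached.

The most direct resolution is to measure B with the SdrG handle too. Alternatively, she could hydrolyze both anchors in mildly basic buffer, verify folding, and look for higher detachment forces than untreated samples give. That would also test the anchor explanation, which is plausible but unconfirmed.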